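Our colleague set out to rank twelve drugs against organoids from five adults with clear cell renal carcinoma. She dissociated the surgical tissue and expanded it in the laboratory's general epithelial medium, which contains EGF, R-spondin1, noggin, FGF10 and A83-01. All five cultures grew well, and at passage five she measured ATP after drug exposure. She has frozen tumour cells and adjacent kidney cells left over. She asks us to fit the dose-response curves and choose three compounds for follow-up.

A ranking made now could describe the drug sensitivity of normal kidney. R-spondin1 and A83-01 encourage normal epithelium carried over from surgery, whereas adult renal carcinoma generally needs neither, and ATP cannot distinguish the two populations.

Before fitting anything, compare the screened passage with each parent tumour by histology, mutations and copy number. Fading 3p loss or a reduced VHL mutant allele fraction points to overgrowth.

Rederive affected cultures without R-spondin1 and A83-01 from the first day. Noggin and FGF10 can also go. Retain EGF at 50 ng/mL, because these tumours usually need it even though VHL loss induces their own EGFR ligands.

To confirm the choice, plate equal numbers of tumour and adjacent kidney cells separately, in complete medium and with each factor removed in turn. Divide two-week counts by each sample's complete-medium count, favour omissions that lower only the normal ratio, and check morphology. Test those omissions together over several passages. The reduced medium does not guarantee purity, so choose the three compounds using verified cultures only.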